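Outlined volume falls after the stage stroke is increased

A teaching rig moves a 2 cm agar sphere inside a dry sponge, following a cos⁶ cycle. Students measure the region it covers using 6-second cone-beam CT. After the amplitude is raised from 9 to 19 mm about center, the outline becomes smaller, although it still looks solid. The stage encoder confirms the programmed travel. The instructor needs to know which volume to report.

Positions occupied only briefly contribute few projections and can vanish from a contour, even when the scan spans a cycle. This loss sets in sharply. Expect a complete envelope through 10 mm amplitude, but only about 1.2 times the sphere's volume, roughly 5 cc, from 15 mm upward.

Rescan for 60 seconds and report that volume if it approaches πd³/6 + πd²A/2 (diameter d, amplitude A), here about 16 cc. Evidence for these limits covers a single phantom configuration, so increase the stroke gradually to find where your rig's outline collapses.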